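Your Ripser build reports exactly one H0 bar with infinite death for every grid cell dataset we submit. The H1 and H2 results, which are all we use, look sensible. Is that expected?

Yes, that is expected. H0 counts connected components, which merge as the distance threshold grows until only one remains. That last component never dies, so Ripser reports one infinite bar for any dataset, toroidal or not. It has no effect on your H1 and H2 results.

If you ever plot or summarize H0 lifetimes, drop that bar first so that the infinity does not break your averages or axis limits.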